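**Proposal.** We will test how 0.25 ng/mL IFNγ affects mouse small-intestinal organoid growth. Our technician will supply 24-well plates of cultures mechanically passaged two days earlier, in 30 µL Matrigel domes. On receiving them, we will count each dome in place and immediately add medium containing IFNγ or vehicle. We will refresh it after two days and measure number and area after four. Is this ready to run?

**Review.** Seeing mechanical passage alongside immediate dosing made me pause. Cells challenged while still reeling from preparation can appear frailer than they really are. With these organoids, even this low dose reduces establishment when it arrives within minutes of fragmentation, giving a false impression of growth inhibition.

That requires a fresh injury, and there is none here. The effect is gone by 90 minutes, while your cultures will have had two days, and counting them in place breaks nothing. Differences from vehicle can be read as responses of established organoids. Your four-day exposure also stops short of the five days at which stem cells decline. The plan is ready, so dose on receipt as written.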